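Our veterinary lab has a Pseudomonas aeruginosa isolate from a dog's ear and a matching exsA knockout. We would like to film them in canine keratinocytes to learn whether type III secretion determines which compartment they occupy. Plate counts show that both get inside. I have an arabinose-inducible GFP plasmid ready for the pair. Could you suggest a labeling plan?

The usual choice is to induce GFP in both, but induction can suppress secretion and cytoplasmic spread, pushing the parent toward the knockout's vacuolar pattern.

Instead, give the parent a GFP reporter driven by a type III secretion promoter, without arabinose. Reserve your plasmid for the knockout, adding 1% arabinose after killing extracellular bacteria. State that the reporter overlooks bacteria with the system off, undercounting vacuolar residents. Evidence comes from one strain background and construct, so compare your isolate's secretion and spread under both labels first.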